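Putting equal attractant inside and outside a collagen droplet is meant to show how immune cells move without a gradient. Yet they can still drift outward, possibly because collagen binds attractant. Subtracting that drift understates directed migration.

Likewise, worms are fed L-glucose, which they cannot metabolise, to control for the osmotic effect of ordinary glucose. It can provoke the glucose response itself, making a real effect look merely osmotic. In each case, a supposed blank imitates the treatment.

**Exercise**

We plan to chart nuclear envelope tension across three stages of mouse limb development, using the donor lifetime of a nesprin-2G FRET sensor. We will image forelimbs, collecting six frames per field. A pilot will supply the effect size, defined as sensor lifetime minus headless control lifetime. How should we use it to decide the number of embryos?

**Solution**

The calculation assumes that a modified reference contributes nothing of its own. Whatever it does contribute in the signal's direction is deducted from the effect.

The headless protein corresponds to the uniform droplet and to L-glucose, although no common mechanism is implied. Tension lengthens lifetime, but in limb buds this control reads longer than its sensor. The evidence is from one laboratory and the cause is unproven. Expect an apparently negative tension, which more embryos would only make more precise.

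Redesign the pilot before calculating anything. Compare sensor and control means, confirm matching localisation, and check that the control holds steady across regions and stages. Include a donor-only construct to define zero FRET. Test force dependence with a Rho-kinase inhibitor, which should shorten the sensor's lifetime relative to vehicle. Estimate the fast decay component from each whole field and exclude it as probable autofluorescence. Then calculate embryo numbers from the full-length sensor's variation between embryos and the smallest stage difference worth detecting in that same sensor.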